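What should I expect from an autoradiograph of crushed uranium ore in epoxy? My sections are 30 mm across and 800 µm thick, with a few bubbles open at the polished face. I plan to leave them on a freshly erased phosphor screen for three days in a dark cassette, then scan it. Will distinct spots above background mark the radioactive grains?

Reading spots as grains is risky wherever something else can draw the same spot, as when pollen-counting software accepts stray stained blobs as viable pollen. But there has to be a process that gives the mimic a signal.

Thick, bubbly sections have one in high-voltage gas detectors. There, above about 100 µm thickness, air pockets can make weak hotspots, probably through charge buildup and discharge. They inflate counts, elude spectral checks and move with the sample, so users pick them out by a rate that rises for hours and levels off, whereas grains stay steady and dust fades.

Your screen, however, passively stores energy from radiation, with no high voltage near the section. An empty bubble has no way to expose it. Expect distinct spots over radioactive grains near the surface, and expose, scan and read them as you planned.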